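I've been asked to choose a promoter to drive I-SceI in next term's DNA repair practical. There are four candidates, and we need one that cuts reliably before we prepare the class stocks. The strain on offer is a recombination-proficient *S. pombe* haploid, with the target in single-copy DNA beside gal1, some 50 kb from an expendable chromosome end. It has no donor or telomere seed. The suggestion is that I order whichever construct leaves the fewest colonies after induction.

I can't choose that way, because nearly every cell survives a cut at this position, likely by recombining at a repeat some 20 kb inward. All four promoters could look useless while cutting well.

I need a readout that changes in living cells. I'll put hph+ immediately distal to the cut, since a marker past the distal repeat might be kept. I'll induce without selection, then replica-plate colonies onto 100 μg/ml hygromycin beside a no-enzyme control. After calibrating the sensitive fraction against a Southern blot, I'll order the construct that cuts most reliably.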